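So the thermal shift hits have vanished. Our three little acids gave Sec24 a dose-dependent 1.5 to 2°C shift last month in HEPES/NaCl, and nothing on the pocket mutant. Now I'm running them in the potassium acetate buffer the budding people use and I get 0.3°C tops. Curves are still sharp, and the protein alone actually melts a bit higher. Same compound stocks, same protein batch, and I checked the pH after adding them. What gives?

The acetate is probably competing with your compounds. If your pocket is the B site, its clustered arginines bind carboxylates, acetate included. At 100 to 150 mM, acetate is a huge excess of a similar ligand, and even weak binding could occupy much of the site. That also fits the higher melting temperature of the protein alone, although a general salt effect could do the same. Your dose dependence and pocket mutant still argue that the original hits are real.

The other candidate is a different buffer ingredient. Higher total ionic strength would weaken a charge-driven interaction, while sorbitol, if your recipe includes it, could account for the higher baseline by itself.

One plate should separate these. Run wild type and pocket mutant, with and without your best compound, in the original buffer, the budding buffer, and budding buffer with chloride replacing acetate. Alongside, titrate potassium acetate through 0, 10, 25, 50, 100 and 150 mM, balancing with KCl to keep the salt constant. Use triplicates, and calculate each shift against its own buffer with matched solvent.

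If chloride restores the shift, and acetate stabilizes the wild type more than the mutant, you have competition at the pocket. If the shift stays missing in chloride, match the ionic strength to the old buffer, then drop the other additives one at a time. If even the original buffer now fails, the stocks or protein have aged, so try fresh ones. Should the shifts be too small to interpret, ligand-observed NMR is a good independent test for weak binders like these.

For ranking compounds, go back to HEPES/NaCl. Do tell the budding people, though, because acetate competition could make your compounds look weaker in their assay too. Permeabilized mammalian cells bud in 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2, so they can test your compounds in that, keeping the final membrane wash and coat stocks in chloride as well. I wouldn't use glutamate as the substitute, since it is another carboxylate.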